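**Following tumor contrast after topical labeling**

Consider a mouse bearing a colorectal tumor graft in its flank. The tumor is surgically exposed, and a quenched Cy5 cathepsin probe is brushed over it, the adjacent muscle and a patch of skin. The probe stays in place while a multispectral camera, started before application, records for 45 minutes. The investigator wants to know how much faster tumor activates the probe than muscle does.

The answer depends on separating activation from the residual glow of intact probe. With only one dye spectrum, that glow inflates muscle values and weakens contrast. First-frame subtraction removes a constant, so subsequent pooling overstates activation, while drainage or consumption understates it. Because the two probe states can emit different spectra, each deserves its own reference.

Four references are acquired at identical settings. Tissue and Stage come from the pre-probe cube. Intact comes from skin immediately after brushing and is compared with probe in a tube. Activated comes from tumor at maximal activation, which captures binding and optical effects that purified enzyme may miss. Both probe references have their matching autofluorescence subtracted. Every cube is then fitted with nonnegative coefficients:

I(λ,t) = a(t)·Activated(λ) + u(t)·Intact(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ).

For each region, sum the activated component, subtract its pre-probe value, divide by treated area, and plot against time.

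The separation is credible when the peak-normalized probe spectra differ beyond replicate scatter and skin shows little activation. An inhibitor control is also needed, since solvent and concentration can shift spectra. The benefit over baseline subtraction remains unmeasured, and fitting with and without Intact shows how much the choice matters.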